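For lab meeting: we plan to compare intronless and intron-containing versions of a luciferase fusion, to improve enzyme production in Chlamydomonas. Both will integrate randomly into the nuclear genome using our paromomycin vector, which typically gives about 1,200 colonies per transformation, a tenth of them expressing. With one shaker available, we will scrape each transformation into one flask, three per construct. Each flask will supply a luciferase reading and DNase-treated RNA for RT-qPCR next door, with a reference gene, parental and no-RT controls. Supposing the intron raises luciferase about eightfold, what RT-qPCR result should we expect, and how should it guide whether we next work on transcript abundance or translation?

Introns in Chlamydomonas commonly raise transgene mRNA abundance, so it is tempting to expect roughly eightfold more RNA and attribute any shortfall to translation. But luciferase activity requires a complete, working protein, whereas RT-qPCR counts any RNA carrying a short amplicon. Your DNase treatment and controls deal with DNA and host background, and roughly 120 expressing clones per flask should average out much of the position effect.

The difficulty is the other nine tenths of each flask. Cassettes are often truncated or rearranged during integration, and these dark clones can still make partial, readthrough or antisense transcripts. Such RNA would pass all your controls while yielding no enzyme. Silenced clones may contribute very little, but with nine dark clones per expresser, even a low average matters.

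Suppose the intron acts entirely by raising productive mRNA eightfold, leaving that background unchanged. If the average dark clone makes a tenth as much amplicon RNA as an intronless expresser, your ratio is (8 + 0.9)/(1 + 0.9), or about 4.7. If it makes the same amount, the ratio is 17/10, or 1.7. Those backgrounds are illustrative guesses, but both would suggest a translational gain where none exists. Even a matching eightfold rise could partly reflect more clones expressing, rather than more message per expressing cell.

You could therefore see anything from little change to about eightfold, and the scraped pools carry a real risk of sending you to work on translation for the wrong reason, though results with unscreened pools differ between labs. I would first screen colonies for luciferase in static microplates, recording the fraction positive, and pool equal numbers of positives from each transformation into the same six flasks. If RNA and activity rise together in those pools, work on transcript abundance. If activity still clearly outruns RNA, translation or protein stability becomes the better lead.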